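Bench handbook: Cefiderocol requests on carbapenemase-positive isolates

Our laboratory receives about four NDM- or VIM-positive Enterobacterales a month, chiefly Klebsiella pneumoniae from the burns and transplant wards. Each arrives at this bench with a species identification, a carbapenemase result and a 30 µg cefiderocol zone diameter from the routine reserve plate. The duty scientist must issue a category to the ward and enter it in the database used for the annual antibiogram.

1. Release a disc result only if it is susceptible and outside the area of technical uncertainty. Hold all others, however small the zone, because resolving just the uncertain ones can leave many susceptible isolates labelled resistant.
2. Set up broth microdilution for every held isolate. At our workload, preferably start it on receipt, which saves a day.
3. Use iron-depleted, cation-adjusted Mueller-Hinton broth, since iron alters how much drug enters the cells.
4. Keep to 5 × 10⁵ CFU/mL and 18 ± 2 hours in air at 35 ± 1°C, as breakpoints assume standard conditions.
5. Read the first well with a button under 1 mm or mere haze, because trailing growth would otherwise inflate the endpoint.
6. Issue susceptible at ≤2 mg/L and resistant above it, following the current table. Store this category and its method, so unconfirmed zones never count as resistance in the antibiogram.
7. Log both results and refer some conflicting pairs to the reference laboratory. Evidence across disc and agar brands is thin, and broth kits also make errors.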